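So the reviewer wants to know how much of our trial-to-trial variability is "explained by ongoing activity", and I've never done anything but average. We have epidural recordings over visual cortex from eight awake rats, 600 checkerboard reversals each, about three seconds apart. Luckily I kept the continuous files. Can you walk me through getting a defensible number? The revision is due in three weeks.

I'd report cross-validated variance explained, predicting each response from the preceding activity.

Cut epochs from the continuous files, reject artifacts, and measure each trial's mean voltage in a fixed 20 ms window around that rat's main peak. From the preceding second, extract voltage over the last 10 ms and log power at 1–5, 5–12, 12–30 and 30–80 Hz. Use causal filters, since zero-phase filtering leaks the response backward.

Fit a linear regression per rat, holding out each of ten contiguous blocks in turn. Report held-out R² for all eight rats, tested against 1,000 circular shifts of trial order.

Then repeat everything at sham times two seconds after each reversal. Ongoing activity predicts its own continuation, so similar prediction there suggests background adding to the response, rather than changing it.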